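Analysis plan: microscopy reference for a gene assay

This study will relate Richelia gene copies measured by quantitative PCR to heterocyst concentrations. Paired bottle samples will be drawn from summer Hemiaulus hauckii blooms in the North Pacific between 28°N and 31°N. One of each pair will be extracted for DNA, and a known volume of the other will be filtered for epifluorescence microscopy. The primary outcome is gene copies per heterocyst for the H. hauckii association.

Filters will supply host concentrations only, because red-fluorescing Richelia can go almost wholly unseen on them, grossly inflating copies per heterocyst. At every station, live netted cells will be counted on glass, gently crushed and inspected with red-transmitting optics. Any trichome bearing a terminal heterocyst will qualify regardless of colour, and negatives will require dispersed contents. The reference concentration will be hosts per litre × proportion positive × mean heterocysts per positive host. Both ratios will be measured locally, since populations may differ, and assumed uniform with depth.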